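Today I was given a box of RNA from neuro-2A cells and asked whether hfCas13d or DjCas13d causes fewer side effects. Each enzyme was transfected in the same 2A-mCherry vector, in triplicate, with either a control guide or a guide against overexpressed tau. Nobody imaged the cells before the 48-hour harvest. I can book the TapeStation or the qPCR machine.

I will measure mCherry mRNA by RT-qPCR, using equal inputs of DNase-treated RNA, and divide each enzyme's tau-guide level by its own control-guide level. Nothing targets mCherry, so its loss reveals bystander damage. If tau knockdown is comparable, I will pick the ratio nearest one, provided the gap exceeds replicate scatter. A tie calls for RNA-seq.

TapeStation traces get no say, even as grounds for rejection. DjCas13d can preserve ribosomal peaks while shifting hundreds of genes, and the usually cleaner hfCas13d sometimes fragments rRNA, so traces could steer me backwards.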